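In W303 budding yeast lacking DBF20, adding a C-terminal miniAID degron (a tag for auxin-triggered destruction) to the temperature-sensitive allele dbf2-2 is lethal even before degradation is induced. Direct tagging, which assumes an uninduced degron is harmless, therefore fails, and shortening the tag from three repeats to one does not restore viability.

The kinase Dbf2 and its paralogue Dbf20 promote mitotic exit by releasing the phosphatase Cdc14 from the nucleolus. Tagged cells die mainly because too little Cdc14 is released. The tag probably impairs the mutant protein's activity, although it could instead lower its abundance.

Either way, include the dominant bypass allele CDC14-TAB6-1, which loosens Cdc14 anchoring. It restores efficient growth, yet the three-repeat strain still stops proliferating when galactose induces the ubiquitin ligase component OsTir1 and auxin is added. Try this route first.

1. Introduce CDC14-TAB6-1 into dbf2-2 dbf20Δ GAL1-OsTIR1 cells.
2. Tag with 3×miniAID-kanMX, select on G418 at 25°C, and sequence to confirm the tagged dbf2-2 and the bypass.
3. Spot clones and their untagged parent at 30°C on glucose and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid (auxin). Keep clones that fail only on galactose plus auxin, provided the parent grows there.
4. Check depletion by western blot before choosing a harvest time, because stopped growth does not prove complete removal.

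The bypass deregulates Cdc14, so carry it in every control. Do not expect a uniform arrest, since induced cells can still exit mitosis and rebud. For a late-mitotic arrest, heat untagged dbf2-2 cells without the bypass.

Tag directly with miniAID if your dbf2-2 dbf20Δ strain already carries the bypass.

Whether the lethality extends to other tags, other strain backgrounds, wild-type DBF2 in dbf20Δ cells, or mutant alleles of other mitotic-exit genes isn't established. Check these before committing to a bypass. Tag one copy in a diploid that is homozygous for the target allele and any paralogue deletion, and heterozygous for the bypass. Dissect tetrads (sets of four sibling spores) on glucose at 25°C, using untagged siblings as viability controls. Genotype the survivors and infer the genotypes of dead spores.

If tagged spores grow well without the bypass, and also at your working temperature in uninduced medium, omit it. If they grow only with it, keep it and, for a degron, confirm that induction still stops growth. If they die either way, try another tag position, allele or depletion method.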